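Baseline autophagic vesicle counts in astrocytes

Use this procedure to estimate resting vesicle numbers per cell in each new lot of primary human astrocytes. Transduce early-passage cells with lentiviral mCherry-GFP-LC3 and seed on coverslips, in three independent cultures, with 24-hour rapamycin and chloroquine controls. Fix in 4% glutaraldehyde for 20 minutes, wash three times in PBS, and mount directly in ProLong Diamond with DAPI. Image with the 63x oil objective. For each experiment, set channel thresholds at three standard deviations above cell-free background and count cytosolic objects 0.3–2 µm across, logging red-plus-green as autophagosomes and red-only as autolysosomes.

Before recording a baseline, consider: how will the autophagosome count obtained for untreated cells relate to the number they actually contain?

The count depends on red-plus-green signal coming only from reporter in unacidified vesicles, so the first consideration is what else fluoresces after this preparation. Glutaraldehyde reacts with cellular amines to form conjugated products that emit broadly in both green and red. At 4%, with no reduction step, this fluorescence is strong, and PBS washes cannot remove it because it is covalently bound. Any lipofuscin in the astrocytes adds granules of about the size being counted.

To matter, this signal need only exceed cell-free background by three standard deviations. Bare glass and mountant are dark and contain almost no fixed protein, so much of the cytoplasm will clear that threshold in both channels. Protein-dense organelles and local bright patches of 0.3–2 µm will then qualify as autophagosomes. Resting cells typically hold only a few to a few tens of real ones, so a modest number of false objects could dominate. Where the glow is continuous, real puncta may instead merge into regions that the size filter rejects.

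A second error also favours double-positive objects. Autolysosomes appear red-only partly because acid quenches GFP. Fixation collapses the pH gradient, allowing surviving GFP to recover, while fixative fluorescence supplies green signal even where GFP has been degraded. Rapamycin and chloroquine may still raise the counts, so those controls would not necessarily expose either problem.

The untreated autophagosome count will most likely be substantially higher than the true number, with autolysosomes undercounted, and it should not be recorded as a baseline. The cells should instead be fixed in 4% methanol-free formaldehyde for about 10–15 minutes, or imaged live. Thresholds should be set against local cytoplasm and identically processed untransduced cells from each lot, which should yield almost no puncta. A live comparison will show whether fixation preserves the red-only fraction.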